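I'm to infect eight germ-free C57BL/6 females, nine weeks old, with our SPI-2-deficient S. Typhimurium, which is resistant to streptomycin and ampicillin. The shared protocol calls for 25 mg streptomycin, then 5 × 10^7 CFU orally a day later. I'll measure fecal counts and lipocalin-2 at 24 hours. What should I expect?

I'm relying on a drug that makes room for a newcomer, while measuring the host's reaction. Such a drug also decides which residents survive, and different survivors can mean different reactions to the same load. In specific-pathogen-free mice, streptomycin can leave this mutant abundant but the gut barely inflamed at one day, whereas ampicillin gives roughly a hundred times more lipocalin-2. Nobody knows the trigger.

That gap needs a microbiota, though, and my mice have none. With no community for either drug to reshape, the difference disappears.

So I expect dense colonization and, with SPI-1 intact, a clear rise in lipocalin-2. I'll give the streptomycin as written, infect the next day and sample 24 hours afterwards.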